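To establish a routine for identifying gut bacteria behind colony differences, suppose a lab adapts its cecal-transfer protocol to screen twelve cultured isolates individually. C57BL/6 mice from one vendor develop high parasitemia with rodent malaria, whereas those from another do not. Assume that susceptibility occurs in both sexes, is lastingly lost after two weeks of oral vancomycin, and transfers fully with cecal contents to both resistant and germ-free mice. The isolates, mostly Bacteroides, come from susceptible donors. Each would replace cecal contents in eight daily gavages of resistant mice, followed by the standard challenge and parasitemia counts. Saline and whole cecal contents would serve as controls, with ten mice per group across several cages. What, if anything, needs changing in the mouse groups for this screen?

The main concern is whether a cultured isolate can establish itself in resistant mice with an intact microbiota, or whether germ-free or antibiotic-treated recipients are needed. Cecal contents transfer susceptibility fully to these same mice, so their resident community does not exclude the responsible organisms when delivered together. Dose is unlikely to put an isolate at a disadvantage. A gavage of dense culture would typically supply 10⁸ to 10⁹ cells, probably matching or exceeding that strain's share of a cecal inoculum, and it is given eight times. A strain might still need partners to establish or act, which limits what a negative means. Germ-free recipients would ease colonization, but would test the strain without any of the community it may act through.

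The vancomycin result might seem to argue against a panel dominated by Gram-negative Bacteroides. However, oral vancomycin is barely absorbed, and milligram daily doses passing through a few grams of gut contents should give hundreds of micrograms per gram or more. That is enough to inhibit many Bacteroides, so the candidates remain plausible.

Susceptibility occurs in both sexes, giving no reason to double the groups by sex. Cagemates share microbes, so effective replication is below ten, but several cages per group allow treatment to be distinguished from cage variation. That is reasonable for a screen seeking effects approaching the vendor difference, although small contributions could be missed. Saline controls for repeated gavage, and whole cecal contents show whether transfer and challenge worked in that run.

Yet that positive control supplies its own partners, so it could succeed beside twelve negative groups even with a causal strain in the panel. Since the aim is to explain the colony difference, what matters is where a strain would find the community it normally acts through.

The best candidate is its home colony. Vancomycin leaves those mice lastingly resistant, giving room to detect restored susceptibility after the drug is stopped, and some of their original flora should survive or regrow. Treating the other vendor's mice could open space but could not provide organisms they never had.

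This argument makes false negatives plausible without showing that they occur. It is only by experiment that single isolates have been found capable of restoring the trait in treated susceptible mice while failing in resistant or germ-free ones. The evidence is thin, and it does not cleanly separate absent partners from weak colonization.

The recipients should therefore become vancomycin-treated susceptible mice, with gavages starting after withdrawal and group sizes unchanged. Each isolate should be compared with treated mice given saline, while untreated colony mates given saline show what full restoration means. A small follow-up giving any hit to resistant mice would show whether it depends on its home community, and failure there would not overturn it.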